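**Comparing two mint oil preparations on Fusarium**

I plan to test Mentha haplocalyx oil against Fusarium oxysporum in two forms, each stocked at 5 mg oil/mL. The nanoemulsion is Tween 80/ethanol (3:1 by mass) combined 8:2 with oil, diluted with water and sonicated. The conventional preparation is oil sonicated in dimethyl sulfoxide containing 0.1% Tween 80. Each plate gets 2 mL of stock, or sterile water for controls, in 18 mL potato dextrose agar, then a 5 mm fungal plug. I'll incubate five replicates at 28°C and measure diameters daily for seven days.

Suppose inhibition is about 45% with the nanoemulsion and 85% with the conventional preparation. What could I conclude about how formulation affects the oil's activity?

Adding 2 mL of stock to 18 mL of agar dilutes the carrier only tenfold, along with the oil. Both treatments contain 0.5 mg/mL oil, but the conventional plates also contain about 10% dimethyl sulfoxide. That is enough to inhibit Fusarium substantially by itself, and such assays usually keep it at or below about 1%. The nanoemulsion plates contain only about 0.15% Tween 80 and 0.05% ethanol, which should have little effect. Water controls leave all of the solvent's inhibition credited to the oil.

You therefore could not conclude that the conventional formulation makes the oil more active. Dimethyl sulfoxide could explain the whole 40-point gap, and might even conceal an advantage for the nanoemulsion. The 45% probably reflects mainly the oil, whereas the 85% combines oil and solvent.

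Remake the conventional stock at 50 mg/mL or more, so that the same oil dose brings no more than 1% solvent, and compare each preparation with its own oil-free carrier.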